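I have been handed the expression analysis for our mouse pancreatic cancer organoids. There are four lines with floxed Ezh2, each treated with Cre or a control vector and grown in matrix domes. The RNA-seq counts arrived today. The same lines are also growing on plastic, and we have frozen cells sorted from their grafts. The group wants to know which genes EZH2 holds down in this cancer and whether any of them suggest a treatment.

My instinct is to look for Hox induction as proof of deletion, but the response to Ezh2 loss can depend on how cells are grown. In mouse lung adenocarcinoma, Hox genes rise in monolayers yet stay off in tumoroids and tumors. Null tumoroids keep H3K27me3 at Hox and other master-regulator promoters, while lineage genes that lose it, such as Foxp2, respond. That knowledge comes from one model, and medium may contribute, so for pancreas it is a prediction I must check.

1. I will provisionally expect silent Hox clusters and altered lineage genes in the domes, without assuming that Foxp2 itself carries over.

2. I will sequence the monolayers and sorted cells too, and compare null with control separately in each system. Pooling could cancel opposite responses. I will also measure S-phase fractions, since slow division might let EZH1 maintain the mark, although that is unproven.

3. Before filtering, I will read the raw Hox counts. Genes near zero in both genotypes get reported as unexpressed, with no interpretation of their fold changes.

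4. I will judge the knockout by blotting for EZH2 and total H3K27me3. Relying on Hox could make me discard good lines.

5. I will map H3K27me3 in the organoids to see where it survives. Candidates must rise in both organoids and sorted graft cells, with log fold change above 0.5 and FDR below 0.05, and have a peak that vanishes or falls at least twofold.

6. I will put EZH2 back. A methylation-dependent target should be repressed by the normal enzyme but not by a catalytically dead version.

7. Any treatment idea, such as BET inhibition, gets tested in domes and in mice, because plastic may hide a sensitivity.

If we later use an EZH2 inhibitor or delete Eed or Suz12, I will reconsider, since those can remove marks that Ezh2 deletion leaves.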